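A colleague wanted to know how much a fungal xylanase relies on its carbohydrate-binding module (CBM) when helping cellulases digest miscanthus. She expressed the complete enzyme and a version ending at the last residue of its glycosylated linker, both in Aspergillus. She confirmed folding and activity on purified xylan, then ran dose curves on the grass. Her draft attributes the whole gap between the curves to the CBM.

That attribution is premature. The retained linker may itself hurt performance on biomass, widening the gap, and neither quality check would reveal it. Because this happens in some reports and not others, she should test it directly.

She needs the catalytic domain without its linker, from the same host, with a few spare residues past the last helix to protect stability. At equal glucose yield, its molar dose over the complete enzyme's measures what CBM and linker jointly provide. If her original truncation needs clearly more than this domain, she should report that penalty separately.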